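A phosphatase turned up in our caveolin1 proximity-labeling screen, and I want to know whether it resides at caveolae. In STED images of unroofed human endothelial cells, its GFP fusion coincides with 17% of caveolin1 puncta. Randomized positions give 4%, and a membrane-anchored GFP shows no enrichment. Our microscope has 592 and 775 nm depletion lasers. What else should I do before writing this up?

Repeat the imaging with clathrin as a third color, and ask whether caveolae with no clathrin nearby still carry the phosphatase.

Caveolae are only about 100 nm across and frequently border clathrin coats. With 40–60 nm resolution, signal from a coat's edge spills onto its neighbor. Neither randomized positions nor evenly spread GFP reproduces that arrangement, so a clathrin protein could pass both controls. Your 17% fits that explanation as well as it fits a true caveolar subset.

1. **Prepare membranes.** Place cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Unroof with 2% paraformaldehyde squirted through a 19-gauge needle, then postfix in 4%.
2. **Stain everything together.** Detect GFP with an Atto647N nanobody and caveolin1 with a rabbit antibody and Alexa594, both depleted at 775 nm. Detect clathrin heavy chain with a mouse antibody and Alexa488, depleted at 592 nm.
3. **Calibrate.** On sister coverslips, substitute cavin1 and dynamin2 for the phosphatase. They show how caveolar and clathrin-associated proteins, respectively, score on your instrument.
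4. **Count individual structures.** Find the fraction of caveolae with phosphatase above background within about 75 nm of the center. Also count positive clathrin structures, including their edges.
5. **Separate by distance.** Report that fraction for caveolae within and beyond roughly 100–150 nm of a clathrin edge. This boundary rests on reasoning rather than validation, so check that moving it preserves your conclusion.
6. **Check the profile.** Align about 100 caveolae and compare averaged radial profiles of phosphatase and caveolin1. Inspect the positive spots, which the average may obscure.
7. **Decide.** Claim caveolar localization if the signal tracks caveolae, remains in the distant group, and beats chance and dynamin2.

Verify with endogenous staining, and take ambiguous results to correlative platinum replica electron microscopy. A negative result in these fixed bottom membranes would leave brief or easily washed-away binding possible.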